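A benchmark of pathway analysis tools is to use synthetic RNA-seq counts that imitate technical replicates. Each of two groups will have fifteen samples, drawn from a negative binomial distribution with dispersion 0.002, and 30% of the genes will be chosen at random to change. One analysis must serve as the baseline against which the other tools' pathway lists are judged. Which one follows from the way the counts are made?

The dispersion, 0.002, is what matters. At 0.01 or below, simulated counts make sample-permuting gene set enrichment analysis (GSEA) report many false sets despite generous replication, which disqualifies it as a baseline.

Each gene changes with probability 0.3, so a set of n genes expects 0.3n changed members. Enrichment means exceeding what a random set of that size would hold. Shuffling samples instead represents a world where nothing changes, whereas shuffling genes along the ranked list supplies the comparison we need. Adopt unweighted preranked GSEA as the baseline, and verify key sets with the correlation-aware test camera.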